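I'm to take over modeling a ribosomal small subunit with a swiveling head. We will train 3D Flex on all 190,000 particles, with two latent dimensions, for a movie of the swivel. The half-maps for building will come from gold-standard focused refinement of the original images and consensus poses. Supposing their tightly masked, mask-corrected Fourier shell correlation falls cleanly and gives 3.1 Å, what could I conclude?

I would be trusting agreement between two halves in a project where something gets fitted to all the data. Anything that feeds both sides of a comparison can make their errors match. In a 3D Flex reconstruction, the common deformation model may do just that, leaving spurious high-resolution correlation that a tight mask conceals.

For that to happen, though, the deformations must be used in making the half-maps. Tracing my inputs, I find only original images and conventional poses, with each half refined separately. The learned motion goes into the movie and nowhere else.

So the curve would mean what it usually means: about 3.1 Å overall within the mask. I'll estimate local resolution as always, build side chains where the density shows them, and refine against that map.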